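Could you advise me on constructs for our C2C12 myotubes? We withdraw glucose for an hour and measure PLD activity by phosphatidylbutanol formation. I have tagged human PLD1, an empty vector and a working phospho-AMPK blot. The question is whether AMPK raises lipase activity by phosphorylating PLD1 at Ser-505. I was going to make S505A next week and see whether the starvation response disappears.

Make S505Q. Alanine here reportedly eliminates basal lipase activity, so the response would disappear whether or not phosphorylation mattered. Glutamine also prevents phosphorylation but leaves the resting enzyme working.

The evidence is limited, so confirm this in fed myotubes at matched expression. Calculate (mutant − vector)/(wild type − vector), and require a value near one, allowing for replicate variation, before examining starved cells.

For any untested serine, build both alanine and glutamine, and let measured resting activity decide, however similar to serine either side chain looks.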